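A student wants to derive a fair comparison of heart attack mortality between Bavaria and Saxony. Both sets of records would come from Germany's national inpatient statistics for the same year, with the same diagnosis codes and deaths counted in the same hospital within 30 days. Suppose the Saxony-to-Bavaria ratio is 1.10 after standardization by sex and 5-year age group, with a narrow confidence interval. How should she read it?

Let a state's hospitals receive N cases, of whom D die. If E patients die before admission and go unrecorded, the file yields (D − E)/(N − E), which is below D/N. This happens in U.S. inpatient data and distorts comparisons with Germany.

Here, both states use the German system, which counts those deaths. E is effectively zero on both sides, so each rate reduces to D/N, and standardization simply applies common weights.

She should keep same-day stays and conclude that standardized hospital mortality is about 10% higher in Saxony, without inferring worse care.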